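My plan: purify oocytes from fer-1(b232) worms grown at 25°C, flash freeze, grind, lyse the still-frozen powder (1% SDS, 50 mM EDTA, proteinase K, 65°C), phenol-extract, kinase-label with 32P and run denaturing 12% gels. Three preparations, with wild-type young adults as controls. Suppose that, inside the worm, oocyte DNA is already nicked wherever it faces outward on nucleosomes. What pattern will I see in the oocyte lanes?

The oocytes spend the purification unfrozen, so a nuclease could cut during that interval. After that there is little opportunity, since the powder thaws straight into SDS, EDTA and proteinase K. To change the pattern, cutting during purification would have to destroy the existing fragments or bury them in random ends. In intact oocytes, though, the DNA is still wrapped on histones, so extra nicks would fall mostly on the same exposed face. Handling would matter for proving when the nicks arose, but here they are present beforehand. Grinding mainly yields pieces too long to resolve on this gel.

Each strand faces outward once per helical turn, so denaturation releases fragments differing by whole turns. The oocyte lanes should show a ladder with roughly 10-nucleotide spacing, with bands near 20, 30, 40, 50 and upward, each a few nucleotides wide and merging towards the top. Expect it in all three preparations, with the adult controls showing mostly high-molecular-weight DNA and little or no ladder.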